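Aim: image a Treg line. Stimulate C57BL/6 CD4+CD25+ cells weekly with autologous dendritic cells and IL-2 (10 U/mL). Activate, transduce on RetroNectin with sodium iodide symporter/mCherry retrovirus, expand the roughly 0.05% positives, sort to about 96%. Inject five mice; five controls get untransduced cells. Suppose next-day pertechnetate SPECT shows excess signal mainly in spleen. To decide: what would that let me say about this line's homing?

Pertechnetate uptake through the symporter needs living cells that express it. The control mice share the blood pool, renal excretion and natural uptake in thyroid, stomach and salivary glands, so an excess over them can be assigned to the transduced cells. Free tracer is given at imaging, which means that dead cells cleared by splenic macrophages would contribute little.

The step that gives me pause is the 0.05% transduction. That is roughly 500 founders per million cells exposed, so the sorted population is a narrow sample of the starting culture. To mislead me about location, those founders would have to share unusual trafficking behaviour. Retroviral transduction favours dividing cells, but the whole line is already selected for division by weekly stimulation, and scattered integration sites are unlikely to push many founders the same way. The spleen is also where cultured T cells ordinarily collect after intravenous injection, once they have cleared the lungs, and entry needs no specialised homing programme. A bottleneck would matter for a claim about receptor repertoire or antigen-specific targeting, but it is unlikely to create this distribution. The 4% of cells without reporter are simply invisible.

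I could say that viable cells of this reporter-marked Treg line localise mainly to the spleen one day after transfer, among the sites SPECT can resolve. Small numbers in lymph nodes or other tissues could lie below detection.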